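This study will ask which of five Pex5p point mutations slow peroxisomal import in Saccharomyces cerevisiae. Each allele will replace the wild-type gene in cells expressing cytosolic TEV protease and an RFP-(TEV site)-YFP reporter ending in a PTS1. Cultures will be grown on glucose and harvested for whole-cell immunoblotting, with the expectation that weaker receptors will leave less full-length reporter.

Whole-cell extracts discard the location of RFP, which is what records whether import preceded cleavage. Fast and slow tags can give indistinguishable cleavage despite clearly different images. That similarity has only been judged visually, for a single reporter, but it means a slow receptor might pass as normal.

The primary endpoint will therefore be peroxisomal divided by cytosolic RFP brightness in confocal images. Each allele will be compared with wild type without protease and with protease expressed from pREV1, pRPL18B and pTDH3. Ratios will not be converted to percentages imported.

For confirmation, protease-free strains will express tagged VioE-YFP from pRPL18B with cytosolic VioA and VioB. Prodeoxyviolacein will be measured by HPLC relative to matched pex5Δ cells, with more pigment indicating poorer import.

Known fast and slow tags in wild-type cells will be both imaged and blotted quantitatively after rapid quenching, at zero, intermediate and high protease. Blots will enter the ranking only if their uncleaved fractions track peroxisomal RFP. We will call an allele import-impaired when its RFP ratio falls and its pigment rises.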